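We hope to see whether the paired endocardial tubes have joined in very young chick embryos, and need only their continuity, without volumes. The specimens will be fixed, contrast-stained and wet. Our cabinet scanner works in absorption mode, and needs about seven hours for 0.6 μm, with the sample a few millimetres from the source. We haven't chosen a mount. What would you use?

The standard warning is that staining shrinks tissue, and although you aren't measuring volumes, it can also collapse lumens, so check apparent fusion against confocal images taken beforehand. I would design around the hours that a very soft object must spend beside the source. Mechanical support alone doesn't stop heat arriving, and a structure that warps during acquisition cannot be restored by lining up its images.

For you, the vulnerable part is the thin partition between the tubes. Layers like that can fade or cave in during submicron scanning, probably from radiant heat, and two lumens could then pass for one. You would place fusion too early.

Lower each embryo into just-melted cocoa butter in a plastic straw roughly 4 mm across, and let it harden. It holds tissue gently, keeps it moist and, though crystalline, looks homogeneous in the slices. Then add a reflective Mylar sleeve over the specimen to reduce the heat reaching it. A few snug layers are a starting point, as the optimum is unknown. Fix the ends away from the field of view and make sure that the sleeve clears the source throughout rotation. Once it has settled, compare two projections from one angle, several minutes apart. If the embryo is still moving, try more Mylar or back it away from the source.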